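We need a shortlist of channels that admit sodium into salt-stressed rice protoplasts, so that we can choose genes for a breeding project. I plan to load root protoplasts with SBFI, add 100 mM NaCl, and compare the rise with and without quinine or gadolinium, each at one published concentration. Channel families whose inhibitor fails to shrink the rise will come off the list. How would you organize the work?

Your inhibitors never appear without the salt, so their own effects on the signal would be counted as part of the salt response. That can hide a real contributor. In human HGT-1 cells, the TRPM5 blocker TPPO at 500 μM lifts the SBFI signal unaided, perhaps through other channels, and about doubles the response to caffeine, although that response largely depends on TRPM5.

Find out whether your compounds do anything similar in rice. Split one protoplast preparation among matched solvent, salt, inhibitor only and inhibitor with salt. Use the published concentration and two lower ones, and read each inhibitor in wells without SBFI to catch optical interference.

Look for a concentration that should still block but moves neither the resting signal nor the background. There, compare the combination minus inhibitor with salt minus solvent, and count a smaller rise as support for that family. Where no concentration qualifies, silence candidate genes and confirm the silencing, or measure sodium another way. Keep every family on the breeding shortlist until it has had one of these tests.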